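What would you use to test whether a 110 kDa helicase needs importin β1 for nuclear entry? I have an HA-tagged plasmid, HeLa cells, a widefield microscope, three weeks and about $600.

I'd knock down importin β1 (KPNB1) with siRNA and score the helicase by anti-HA immunofluorescence, with importazole as an independent test. Two siRNAs, a nontargeting control and the drug should roughly fit your budget if you already have staining and transfection reagents. Try to borrow a KPNB1 antibody to confirm knockdown.

In week one, place the orders and find the lowest plasmid dose that gives clear nuclear staining, starting at 100 to 250 ng per coverslip in a 24-well plate. Borrow an SV40 NLS reporter too large to diffuse through pores, such as GST-GFP-NLS, as your positive control.

Use the next two weeks for three repeats. Transfect siRNA at 10 to 20 nM, add plasmid 24 to 48 hours later, and fix 16 to 24 hours after that. This order matters because helicase already in the nucleus may stay there when import stops. Finish by 72 hours, since prolonged depletion is toxic.

For the same reason, add importazole early, about six hours after plasmid transfection. Try 20 and 40 µM against matched DMSO, and fix after another 8 to 12 hours, checking that the cells still look healthy. The drug may lower levels of some transfected proteins, though not all, so check whole-cell HA signal against DMSO and don't read dimmer nuclei alone as blocked import.

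Fix in 4% formaldehyde, permeabilize with 0.2% Triton, and stain with anti-HA and DAPI. Measure background-subtracted nuclear/cytoplasmic ratios in at least 50 flat, modestly expressing interphase cells per condition.

A drop in that ratio with both siRNAs and the drug is good evidence of dependence, though not of direct binding. If the reporter shifts and the helicase doesn't, test transportin next with an M9M inhibitor plasmid. If knockdown is too toxic, a Bimax2 plasmid is a cheap alternative, although it tests only the importin α/β route.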